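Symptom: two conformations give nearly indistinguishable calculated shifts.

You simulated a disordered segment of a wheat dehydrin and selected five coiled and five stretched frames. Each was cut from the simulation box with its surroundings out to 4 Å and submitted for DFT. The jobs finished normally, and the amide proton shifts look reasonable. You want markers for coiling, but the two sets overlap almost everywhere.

The likely cause is retained water, whose changing positions add noise that five frames cannot average away. Strip it and rerun in continuum solvent alone. Accept the lower amide proton values, because a common bias drops out of differences.

Try UCBShift-X too, since inexpensive predictors can match or beat DFT at separation. Regardless of atom type, keep nuclei whose state means differ by more than 3.29 pooled within-state standard deviations.

This fix has limited support and a mixed record across labs, so confirm that your scatter actually shrinks.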